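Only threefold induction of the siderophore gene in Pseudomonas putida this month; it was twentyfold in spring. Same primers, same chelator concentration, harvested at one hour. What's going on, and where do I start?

My best bet is that your uninduced cultures are already short of iron, which raises the baseline and shrinks the fold change. A new batch of medium, different water or cleaner flasks can do that. Compare the raw Cq values with spring's first, looking at target minus reference separately for control and treated samples.

1. If the control has risen, suspect less available iron or denser cultures. Add 20 to 50 micromolar fresh ferric chloride to a control culture and see whether expression falls. If so, standardise the medium with a modest, defined iron supplement and retitrate the chelator. Dilute overnight cultures well, so that already induced cells have several doublings to recover.

2. If the treated level has fallen, suspect an old chelator stock or extra iron in the medium. Make fresh stock and try one, two and four times your usual concentration. Use plastic or acid-washed flasks, and match spring's OD at addition, since iron stores and growth rate affect how far the response gets in an hour.

3. If the reference Cq has shifted at equal RNA input, or the no-RT control is within about five cycles of the sample, suspect the measurement. Genomic DNA particularly inflates a low baseline. Repeat the DNase treatment, check the melt curves and add a second reference gene. Rerunning any spring RNA alongside the new samples is the quickest test of the assay.

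For the next attempt, split one exponential culture at an OD600 of about 0.3 into untreated, added iron, old chelator and fresh chelator flasks, and sample at 30, 60 and 120 minutes. If the gene is for pyoverdine, also check supernatant fluorescence after a few hours, with excitation near 400 nm and emission near 460 nm. Strongly fluorescent untreated cultures point to iron limitation without any RNA work.

If none of this restores induction, restreak from the original freezer stock and try a different lot of medium.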